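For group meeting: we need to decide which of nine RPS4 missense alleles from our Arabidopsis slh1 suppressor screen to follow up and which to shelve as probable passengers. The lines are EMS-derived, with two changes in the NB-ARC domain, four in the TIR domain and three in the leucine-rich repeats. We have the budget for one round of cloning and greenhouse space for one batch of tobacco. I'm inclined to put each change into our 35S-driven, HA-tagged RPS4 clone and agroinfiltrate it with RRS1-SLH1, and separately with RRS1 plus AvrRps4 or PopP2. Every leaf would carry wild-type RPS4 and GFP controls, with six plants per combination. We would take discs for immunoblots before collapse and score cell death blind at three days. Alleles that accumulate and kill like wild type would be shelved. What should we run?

How many passengers should we expect among these nine? If EMS leaves roughly one mutation per 100 to 300 kb, and RPS4 has about 3.6 kb of coding sequence, a given line has only a 1 to 2% chance of carrying an incidental missense change there. Even if we sequenced fifty suppressors, we would expect about one at most. Since slh1 autoimmunity depends on RPS4, most or all of these alleles are probably causal, assuming they arose independently.

That makes a wild-type result in tobacco hard to read. Our screen could have recovered alleles that merely lower signaling below a threshold at native expression. With 35S and multiple T-DNA copies, we may supply ten times as much protein or more, so an allele retaining a fifth of its activity could still collapse the tissue by day three. Overexpressed RPS4 can also kill tobacco by itself when RRS1 is insufficient to restrain it. If even a third of our real suppressors are masked, we would shelve about three good alleles to remove perhaps one passenger. We cannot know that fraction, but partial alleles could be among our most informative.

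The other worries seem covered. Immunoblots before collapse should identify unstable proteins, controls on every leaf handle leaf variation, and six plants scored blind should reveal strong defects. The effector combinations can distinguish general loss of function from a defect specific to SLH1. None of these, however, exposes a saturated response, and diluting the inoculum would not reliably reproduce native levels.

We should clone all nine and run the tobacco panel as planned to classify them, but drop the shelving rule. Any allele that accumulates and kills like wild type stays on the list, and we shelve it only if it fails to cosegregate with suppression in a backcross to slh1.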